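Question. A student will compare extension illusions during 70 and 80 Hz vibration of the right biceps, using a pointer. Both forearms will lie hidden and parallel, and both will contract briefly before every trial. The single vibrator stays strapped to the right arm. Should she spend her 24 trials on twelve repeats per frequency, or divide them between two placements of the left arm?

Model answer. One limb is being judged with its partner aligned beside it. In that arrangement the brain probably compares their signals, so changing the partner's input can shift the judgement. With parallel forearms, adding vibration of the other biceps cuts the illusion by about 2–3° despite the pointer, an influence that outward rotation largely removes.

To confound a comparison, however, the other arm's input must differ between conditions. Here that arm is never vibrated, and its posture and contraction history are the same at both frequencies. She should keep the forearms parallel and run twelve repeats per frequency in random order, letting baselines recover as usual.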